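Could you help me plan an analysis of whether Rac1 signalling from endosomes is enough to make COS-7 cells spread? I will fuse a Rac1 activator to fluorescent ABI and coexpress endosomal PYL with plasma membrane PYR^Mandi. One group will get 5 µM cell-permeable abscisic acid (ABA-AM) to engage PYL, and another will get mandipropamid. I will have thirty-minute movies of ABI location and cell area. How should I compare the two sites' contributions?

First establish that each treatment sends the activator to just one site. Micromolar ABA-AM weakly activates PYR^Mandi in these cells, so spreading that you credit to endosomes could come from a small pool at the plasma membrane.

1. Express each anchored receptor on its own with the ABI fusion. Treat separate wells with vehicle, ABA-AM or mandipropamid at your planned doses for the full thirty minutes.
2. Measure recruitment in all six conditions. Also record cell area, especially when cells with only PYR^Mandi receive ABA-AM, since weak recruitment might still drive spreading.
3. If the wrong ligand recruits ABI, try lowering its dose first. For ABA-AM, begin at 200 nM and verify that endosomal recruitment remains adequate. Weak cross-activation can persist at that dose.
4. Recheck location and spreading with both receptors present.

Compare vehicle-corrected area changes only once the leak is too small to explain the endosomal response. If no dose achieves that, use the gibberellin system for endosomes, with the activator also fused to that system's own partner.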